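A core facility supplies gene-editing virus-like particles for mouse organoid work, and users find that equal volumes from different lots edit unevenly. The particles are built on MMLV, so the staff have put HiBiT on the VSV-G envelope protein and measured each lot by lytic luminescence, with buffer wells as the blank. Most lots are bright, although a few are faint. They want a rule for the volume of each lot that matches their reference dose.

Each reading is the sum of reagent background, light from the tag, and light that MMLV/VSV-G particles can generate even when untagged. Buffer and untransfected medium both miss the last term.

After buffer subtraction, a tagged lot therefore gives T = S + bPt, where S is tag signal, Pt is particle input and b is background per unit of particles. Untagged particles give U = bPu. Eliminating b yields S = T − U × (Pt/Pu).

To obtain these terms, process about three independent untagged lots identically alongside tagged ones, and determine inputs by p30 ELISA. Read both kinds neat and diluted tenfold and a hundredfold on a shared plate with buffer and standards, keeping only linear readings.

Equal envelope doses require equal products of volume and signal, so lot volume = reference volume × reference S / lot S, at the same dilution. This matches envelope abundance and does not measure cargo.

For lots around a hundredfold above untagged particles, the correction is about 1% and hardly matters. For faint lots it can dominate, so calculate a dose only when S exceeds three standard deviations of the untagged lots at that input.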